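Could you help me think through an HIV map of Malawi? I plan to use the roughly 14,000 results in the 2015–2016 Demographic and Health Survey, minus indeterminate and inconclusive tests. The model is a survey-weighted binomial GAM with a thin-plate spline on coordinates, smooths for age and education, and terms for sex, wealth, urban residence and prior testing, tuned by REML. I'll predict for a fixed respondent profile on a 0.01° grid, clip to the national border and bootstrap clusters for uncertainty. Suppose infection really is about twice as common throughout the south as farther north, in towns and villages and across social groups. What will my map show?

In an additive logistic model, the spatial spline captures the geographic variation left after the other terms are accounted for. Fixing a respondent profile adds the same constant to the log odds everywhere, so your choice of profile sets the overall level without moving the highs and lows.

Could the adjustment itself erase or relocate the regional pattern? That would require the southern excess to come largely from who lives there, such as more urban or wealthier residents. Your excess holds in towns and villages and across social groups, so it will stay in the spline, and 14,000 results are ample to detect it.

Your map will show a broad high area across the south, falling to roughly half that level in the centre and north. If the profile's predicted prevalence is 6% farther north, expect about 12% in the south. The spline will soften any sharp boundary into a gradient, and cities will stand out less than in raw prevalence because urban residence is fixed. Bootstrap intervals should clearly separate the regions, widening near borders and where clusters are sparse.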